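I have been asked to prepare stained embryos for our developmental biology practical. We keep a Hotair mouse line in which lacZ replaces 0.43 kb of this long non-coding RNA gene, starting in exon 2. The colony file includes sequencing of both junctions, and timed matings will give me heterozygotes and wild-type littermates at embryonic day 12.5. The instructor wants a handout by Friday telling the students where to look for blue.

The cassette starts in exon 2, so exon 1 and the first intron are still there. That matters because I have to predict staining from the particular allele we own.

I would worry if we had the near-complete Hotair replacement, which starts in exon 1. That allele keeps the promoter and gives the tail vertebra transformation in homozygotes, yet it fails as a reporter. It may lose regulatory or splicing elements, although that explanation is untested. Removing as much of a gene as possible can evidently come at the cost of seeing where it is expressed.

Our sequenced junctions identify the smaller replacement, which is known to follow the endogenous RNA. I therefore have no reason to order another line or remap expression before writing.

The handout will direct students to the tail bud and genital tubercle. I will run our usual X-gal stain on the heterozygotes for up to 24 hours, with wild-type littermates to show background and our standard lacZ control to check the reagents. I can draft the page today.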